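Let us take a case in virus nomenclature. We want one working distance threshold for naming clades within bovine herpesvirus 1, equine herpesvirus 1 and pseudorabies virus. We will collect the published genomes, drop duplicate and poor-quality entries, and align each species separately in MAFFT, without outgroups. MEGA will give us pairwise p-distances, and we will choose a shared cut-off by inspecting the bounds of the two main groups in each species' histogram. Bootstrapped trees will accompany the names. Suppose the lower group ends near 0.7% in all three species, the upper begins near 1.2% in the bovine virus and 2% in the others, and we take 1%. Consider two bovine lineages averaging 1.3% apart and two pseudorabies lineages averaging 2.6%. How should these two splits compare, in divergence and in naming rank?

On the face of it, the pseudorabies lineages are twice as divergent as the bovine ones, 2.6% against 1.3%, and both pairs exceed 1%, so both earn separate clade names.

We might hesitate because we chose that line by eye. This would matter if another reasonable choice moved lineages across it, as could happen if the two groups of distances overlapped or the gaps fell in different places in different species. Here, however, all three histograms share a gap from about 0.7% to 1.2%. A cut-off of 0.8%, 1.0% or 1.1% would sort the distances in the same way, and a formally optimized value within that gap would do no better. The bovine split lies closer to our line, but it still belongs to the upper group of its own histogram.

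We therefore give the two splits the same naming rank and report their distances and bootstrap support alongside. The pseudorabies split is about twice as deep in sequence divergence, but each separates two clades within a species.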